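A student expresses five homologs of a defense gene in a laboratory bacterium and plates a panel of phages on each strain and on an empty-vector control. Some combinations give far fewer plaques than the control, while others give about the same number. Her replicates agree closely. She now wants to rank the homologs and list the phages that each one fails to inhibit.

**1. The usual approach divides the titer on each defended lawn by the control titer. Why can this understate protection?**

A plaque can still form when each infection releases fewer progeny. In principle, a fivefold yield reduction could leave counts unchanged yet compound to 125-fold over three cycles. Every plating replicate shares this bias, so agreement cannot rule it out.

**2. What should she do before ranking?**

She should measure phage multiplication in liquid for every pair, especially the apparent negatives.

- Grow defense and control strains to equal exponential-phase density with identical induction. Confirm that expression does not slow growth, which could itself lower yield.
- Add equal doses of 0.001 to 0.01 phage per cell. Put the same dose in cell-free medium to measure input.
- Shake for about three hours. Use a pilot time course to adjust dose and duration so that the control amplifies at least a hundredfold but has not plateaued.
- Remove the cells and titer everything on one permissive, defense-free strain.
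- Calculate R = final titer / input titer and log protection = log10(control R / defense R). Report the mean and uncertainty from at least three biological replicates.

**3. What can she then conclude?**

With a well-amplified control, R near or below one means no net replication, while R above one but reproducibly below the control means partial defense. A control that barely amplifies makes the test uninformative. She should rank homologs within each phage, because cycle times differ and leftover input limits measurable protection.

She should write "no defense detected" only when both assays are negative. A large plating reduction already demonstrates protection, although neither assay establishes abortive infection. Evidence for stronger, more reproducible effects in liquid comes from one abortive-infection family in enteric bacteria, so she should report both assays side by side to see how her genes behave.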